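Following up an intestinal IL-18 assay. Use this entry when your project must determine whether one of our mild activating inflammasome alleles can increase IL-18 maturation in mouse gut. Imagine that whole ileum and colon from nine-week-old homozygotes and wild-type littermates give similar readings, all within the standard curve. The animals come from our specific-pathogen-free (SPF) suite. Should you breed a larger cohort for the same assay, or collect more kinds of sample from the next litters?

Collect more kinds of sample. A larger cohort improves precision but retains the microbiota-dependent IL-18 baseline.

1. Assay serum, and blot colonic epithelium beside whole tissue for precursor and mature IL-18. Colonized NLRC4 V341A homozygotes have more serum IL-18 and epithelial precursor even when whole intestine shows no clear mature excess.
2. Review these results before spending more. A difference limited to serum or precursor makes a line a germ-free candidate, though other alleles may need microbes to show any phenotype.
3. If maturation is still unresolved, arrange heterozygous embryo transfer into germ-free mothers, then intercross in positive-pressure isolators. Book the gnotobiotic facility early, because this takes months.
4. Compare age- and sex-matched homozygous and wild-type littermates both germ-free and SPF. Removing microbes can leave almost no wild-type IL-18 and expose a mutant excess.
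5. Immunoassay mature IL-18 per weight of ileum and colon, and blot one mouse per lane to verify cleavage.
6. Give each housing condition its own conclusion, because a germ-free excess does not demonstrate a colonized one. Record a negative SPF result as no detectable effect under that housing.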